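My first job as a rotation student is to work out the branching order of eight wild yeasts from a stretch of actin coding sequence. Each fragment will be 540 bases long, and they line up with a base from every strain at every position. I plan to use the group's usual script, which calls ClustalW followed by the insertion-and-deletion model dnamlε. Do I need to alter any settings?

What could go wrong with this pairing? ClustalW's mistakes cancel the topological benefit of counting gaps in small simulated families, even at roughly 94% identity. If my alignment contained gaps, I would start by coding them as missing. But all 540 of my columns are full, so there is no gap evidence to get wrong and nothing to recode. With data like these, the indel model finds the branching order just as well as a substitution-only analysis does. I'll run the group's script unchanged.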